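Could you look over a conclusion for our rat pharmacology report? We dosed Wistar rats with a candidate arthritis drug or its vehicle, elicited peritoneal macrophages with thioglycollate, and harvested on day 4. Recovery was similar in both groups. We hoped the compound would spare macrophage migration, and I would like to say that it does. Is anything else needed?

Add a four-hour exit challenge. On day 4, split each dosing group between intraperitoneal LPS and PBS, then count lavage macrophages four hours later. Pilot the dose until control counts clearly drop, since mouse conditions may not transfer. Compare the groups' LPS/PBS ratios. A higher ratio on drug suggests impaired departure, or blunted LPS sensing.

Run transwells on LPS-naive cells whichever way that goes. Your similar recoveries could hide a real defect, possibly because slower entry offsets slower exit. Claim that migration is spared only if both tests meet predefined equivalence limits.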